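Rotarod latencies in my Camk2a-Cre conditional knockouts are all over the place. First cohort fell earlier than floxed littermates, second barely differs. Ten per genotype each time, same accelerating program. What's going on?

My best bet is a small or absent effect being sampled with noisy groups. Ten per genotype gives you 80% power only for a difference of about 1.3 standard deviations, so a modest deficit will come and go. I'd consider these causes, in order:

1. The cohorts may not really disagree. Plot every mouse and fit both cohorts together, with genotype, cohort, trial and their interactions, plus mouse as a random effect. Look at the genotype estimates and their confidence intervals.

2. Sex, age or weight may be unevenly distributed. Heavier mice tend to fall sooner, so plot latency against weight and adjust for it if needed.

3. Testing may have drifted. Compare the two control groups, since a shift there suggests a change in handler, time of day or rod surface. Score passive rotations consistently, ending the trial at the first full turn.

4. Some genotypes may be wrong. Camk2a-Cre can recombine in the germline, particularly through males, leaving supposed controls with a null allele. Test ear DNA for the deleted allele and pass Cre through the mother.

5. Deletion may differ between cohorts. In common lines it begins around the third postnatal week and builds for weeks, so compare ages and check protein in any saved brains.

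Start with the plots and breeding records, which take an afternoon, then run the PCR.

If nothing turns up and the result matters, run one confirmatory cohort, blind to genotype and matched for age and sex. About 25 per genotype will detect 0.8 standard deviations. Habituate them to the room for 30 to 60 minutes, then use 4 to 40 rpm over five minutes, three trials daily for three days, with 15 minute rests. That helps separate initial coordination from learning. Include Cre-only animals if you can.

Should rotarod remain equivocal, try counting foot slips on a narrow beam, which often picks up subtler deficits.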